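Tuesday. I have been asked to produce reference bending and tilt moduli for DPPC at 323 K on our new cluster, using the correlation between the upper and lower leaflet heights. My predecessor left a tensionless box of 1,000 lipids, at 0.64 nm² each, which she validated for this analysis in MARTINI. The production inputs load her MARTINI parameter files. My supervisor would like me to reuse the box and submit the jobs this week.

Is there any reason to distrust an inherited size? There would be if the force field or composition were changing. The leaflets move together only below a wavevector qd, and for DPPC that drops from around 1.1 nm⁻¹ in MARTINI to 0.82 nm⁻¹ in CHARMM36. An all-atom version of this job would call for roughly 1,800 lipids. But my inputs use her parameters with the same lipid, so her validation applies. I will keep the box and follow the normal routine.

First, I need the wavevectors for the analysis script. The side is L = √(1,000 × 0.64/2), or 17.9 nm. Taking q = (2π/L)√(i² + j²) with integer i and j gives 0.35, 0.50, 0.70 and 0.79 nm⁻¹ under the cutoff of 0.9qd ≈ 0.99 nm⁻¹, with another right on the boundary. Four magnitudes will support three parameters.

Second, I will equilibrate at zero tension, discard the frames in which the area is still settling, and run until the longest waves have lost their memory many times over.

Third, I will build a height surface from each leaflet's phosphate beads, Fourier transform both, and average over frames to get C(q) = Re⟨h₊(q)h₋(q)*⟩.

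Fourth, I will fit L²q⁴C(q)/kT to (1/κ + q²/κθ)[1 − (q/qd)⁴], solving for the bending modulus κ, the tilt modulus κθ and qd together. As always, I will reset the cutoff from the fitted qd and confirm that four or more magnitudes remain.

Fifth, my error bars will come from the scatter among wavevectors of equal length and from changing the fitted range. Some trade-off between κθ and qd is normal for pure DPPC.

I will label the results as MARTINI values, since that model's tilt modulus is about twice the CHARMM36 one. The jobs can go in today.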